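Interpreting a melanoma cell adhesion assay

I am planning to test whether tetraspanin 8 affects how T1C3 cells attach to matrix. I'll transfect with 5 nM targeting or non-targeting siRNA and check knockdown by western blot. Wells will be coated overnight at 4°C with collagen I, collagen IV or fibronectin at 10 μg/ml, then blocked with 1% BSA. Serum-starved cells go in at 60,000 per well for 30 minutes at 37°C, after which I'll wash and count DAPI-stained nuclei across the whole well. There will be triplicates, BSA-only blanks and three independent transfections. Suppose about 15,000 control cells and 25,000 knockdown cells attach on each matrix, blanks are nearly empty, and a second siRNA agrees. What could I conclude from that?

Your counts correspond to about 25% attachment for controls and 42% after knockdown, a roughly 1.7-fold increase. The nearly empty blanks show that attachment needs matrix, and agreement between two siRNAs makes an off-target explanation unlikely.

I did consider whether the single coating concentration could be driving the result. Ligand density can change the size of an adhesion difference, with sparse coats supporting little binding and dense ones sometimes hiding a gap. However, 10 μg/ml is a conventional coat, both groups are well above background with most cells still unattached, and the difference appears on three proteins. Another density might change the ratio, but it wouldn't invalidate this comparison. Unequal seeding is also a poor explanation, since you would need about two-thirds more knockdown cells in every transfection, far beyond ordinary counting error.

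Provided the western confirms knockdown, you could conclude that tetraspanin 8 restrains early attachment of T1C3 cells to collagen I, collagen IV and fibronectin under these conditions. The shared effect suggests a common mechanism, such as regulation of β1 integrins, although these counts alone don't identify it or distinguish faster attachment from stronger attachment.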